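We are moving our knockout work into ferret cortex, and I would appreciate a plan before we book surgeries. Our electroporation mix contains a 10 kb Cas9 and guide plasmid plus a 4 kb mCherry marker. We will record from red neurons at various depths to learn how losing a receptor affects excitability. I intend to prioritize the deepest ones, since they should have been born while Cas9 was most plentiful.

Those deepest red neurons may be the likeliest to lack Cas9. In mice, large plasmids favor later-born, superficial neurons, despite what dilution suggests. Small plasmids apparently travel farther through the progenitor zone, also reaching older cells destined to settle deeper.

Put mCherry on the Cas9 plasmid, or build a marker of about 10 kb and confirm similar supercoiling by running both uncut. Adding more Cas9 DNA will not equalize mobility. The mouse evidence is modest and ferrets may differ, so stain a pilot for Cas9 across the red band before recording.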